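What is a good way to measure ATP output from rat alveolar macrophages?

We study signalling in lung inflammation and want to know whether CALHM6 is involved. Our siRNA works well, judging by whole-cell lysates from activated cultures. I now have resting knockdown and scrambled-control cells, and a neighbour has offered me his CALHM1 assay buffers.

Your expression evidence comes from lysates, which include intracellular protein. CALHM6 apparently stays there until recruited, so the short calcium-free treatment for CALHM1 will probably miss it.

Keep your cells in their usual calcium-containing medium and add LPS (100 ng/ml), poly(I:C) (50 µg/ml) and the ATP-breakdown inhibitor ARL 67156 (1 mM) simultaneously. Let ATP build up for three hours at 37°C without changing medium. Using luciferase, compare how far control and knockdown supernatants rise above their inhibitor-only baselines. The timing comes from sparse mouse work, so confirm it with a time course.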